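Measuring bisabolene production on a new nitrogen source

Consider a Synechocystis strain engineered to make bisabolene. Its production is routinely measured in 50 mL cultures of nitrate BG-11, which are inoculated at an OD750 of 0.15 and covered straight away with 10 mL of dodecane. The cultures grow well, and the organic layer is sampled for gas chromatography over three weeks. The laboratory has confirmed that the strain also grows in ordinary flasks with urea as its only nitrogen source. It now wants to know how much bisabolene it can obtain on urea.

Recheck dodecane tolerance before transferring the routine. An overlay that is nearly harmless on nitrate can inhibit dilute cyanobacteria on urea. Immediate addition probably saves little product, because few cells are present to make it, while an early growth setback lowers production for weeks.

1. Prepare urea and nitrate media from the same nitrogen-free base. Match nitrogen by using 2 mM nitrate for every 1 mM urea.
2. Wash the cells twice in nitrate-free medium and inoculate at an OD750 of 0.15.
3. In each medium, give three flasks 20% (v/v) dodecane immediately, give three the same amount at 72 hours, and leave three without any. Once added, the overlay stays on.
4. Start with 1 mM urea and feed that amount about every four days, matching the nitrogen in the controls. Watch for yellowing, since large urea doses can shorten healthy growth.
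5. Follow OD750, and divide each overlaid culture's growth by that of the overlay-free controls in the same medium. A ratio well below one indicates solvent inhibition, however well or poorly the medium itself supports growth.
6. Calculate titer as (overlay concentration × remaining overlay volume + product removed in earlier samples) ÷ culture volume.
7. Adopt the timing that recovers the most bisabolene per culture volume. Yield per cell can look respectable even in a stunted culture.

If the urea cultures prove sensitive, begin with the 72-hour delay, and try later addition or a denser inoculum if inhibition persists. If immediate addition leaves growth unaffected, keep the existing routine.

The evidence for delaying is limited to Cyanothece PCC 7425, and the mechanism is unknown. These controls will tell you whether Synechocystis needs the delay and how much it gains.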